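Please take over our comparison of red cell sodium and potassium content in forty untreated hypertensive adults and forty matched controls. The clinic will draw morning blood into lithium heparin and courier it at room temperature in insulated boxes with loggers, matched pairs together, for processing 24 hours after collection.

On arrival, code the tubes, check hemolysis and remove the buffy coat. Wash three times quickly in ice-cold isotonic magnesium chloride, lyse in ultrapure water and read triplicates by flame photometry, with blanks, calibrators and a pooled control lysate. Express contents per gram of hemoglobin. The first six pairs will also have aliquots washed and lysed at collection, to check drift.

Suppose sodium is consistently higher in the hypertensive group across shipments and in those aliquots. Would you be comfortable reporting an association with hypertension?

The flame responds to sodium in the lysate wherever it came from, so let us ask how hypertensive samples could read higher if the circulating cells were really alike. Trapped plasma is the first candidate, since it contains roughly fifteen times the sodium concentration of red cells. Three magnesium chloride washes should remove nearly all of it, while speed and cold limit losses from inside the cells. Those washes also remove the lithium heparin, and lithium emits at a different wavelength anyway. Blanks cover sodium from the water and reagents.

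The more serious candidate is the day in transit. Red cells continually leak sodium inward and pump it out, so a group difference in storage tolerance could masquerade as a difference in the body. Refrigeration would encourage this by slowing the pump much more than the leak. At room temperature the pump keeps working, although glucose may run low by 24 hours. Shipping pairs together with loggers controls their exposure, but cannot show that both groups tolerate it equally.

The aliquots processed at collection address exactly that. If transport created the difference, we would expect the groups to look alike in those aliquots and separate only afterward. Instead, sodium is already higher before the journey. Six pairs cannot exclude a modest storage effect on the size of the gap, but they make transport an unlikely explanation for its existence.

We should also consider the denominator. Hemolysis releases both sodium and hemoglobin, which are washed away together, and it is being checked. Less hemoglobin per cell could raise the ratio, but that would tend to raise potassium too, and nothing here suggests such an imbalance. Antihypertensive drugs cannot explain it because the patients are untreated.

I would go ahead as planned and be comfortable reporting that higher red cell sodium per gram of hemoglobin is associated with hypertension. I am fairly confident that the risk of a handling artifact is low.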